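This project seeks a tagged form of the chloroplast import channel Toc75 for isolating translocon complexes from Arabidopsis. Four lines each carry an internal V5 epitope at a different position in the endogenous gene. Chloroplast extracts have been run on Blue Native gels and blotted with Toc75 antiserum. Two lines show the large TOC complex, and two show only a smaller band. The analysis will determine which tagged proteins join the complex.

Classification will rest on two antibodies and a functional assay. The antiserum alone is insufficient because the insertion and partner subunits could together eliminate binding to the complex while leaving smaller forms visible. V5 could likewise be covered.

We will first confirm envelope localization, protease accessibility with a protected stromal control, and detergent solubility. Each extract will then supply parallel native blots for Toc75 and V5, with antibodies titrated under native conditions. Untagged plants and a functional tagged line will serve as controls. Every line will be tested for precursor import into isolated chloroplasts. Conductance would not establish incorporation, since Toc75 can form a pore alone.

A specific full-size band on either blot will count as incorporation, without an estimate of the assembled fraction. Exclusively smaller forms on both, together with reduced import, will count as impaired assembly or stability. Other outcomes will remain unresolved pending mass spectrometry of gel slices at the full-size position. That follow-up is reasonable but unvalidated for this purpose, so we will first check it on wild type.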